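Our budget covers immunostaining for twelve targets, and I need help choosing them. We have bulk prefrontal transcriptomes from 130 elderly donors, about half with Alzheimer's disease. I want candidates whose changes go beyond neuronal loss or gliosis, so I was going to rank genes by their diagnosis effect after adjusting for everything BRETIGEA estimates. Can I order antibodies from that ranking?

Settle the covariates before ordering, since your ranking depends on them. Expect to retain five types and omit oligodendrocyte progenitors (OPCs), whose scores shift with marker choice.

For each type, check the median correlation between pairs of its top 100 markers. Around 0.1, typical for OPCs, argues against inclusion; 0.4 upward is generally serviceable. Also correlate estimates from 100 random selections of 50 top-500 markers (25 top-250 markers for OPCs). Eliminate inconsistent, unstable types, then rank genes. The ranking alone won't reveal which cells changed their expression.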